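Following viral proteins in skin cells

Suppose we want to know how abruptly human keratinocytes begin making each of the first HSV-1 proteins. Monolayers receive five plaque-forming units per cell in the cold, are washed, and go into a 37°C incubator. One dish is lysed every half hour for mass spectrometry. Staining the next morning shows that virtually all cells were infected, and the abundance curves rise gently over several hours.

Reading these slopes as gradual induction would confuse the dish with the cell. Cells that bind virus together can begin expressing it hours apart, so even abrupt switches average into ramps. Much of this variation apparently arises after the genome enters the nucleus, beyond the reach of any entry block.

The most effective remedy is to run the infection at 39°C. A multiplicity of about 20 also helps, by shortening the lag between the earliest cells and the typical one. Adsorb for an hour at 4°C, rocking every 15 minutes, and rinse once with cold PBS. Warm rapidly to 39°C, start the clock, and maintain that temperature until lysis. Because heat changes host expression, harvest equally heated mock cultures alongside.

This practice rests mainly on a heat-responsive CMV promoter reporter in Vero cells, and a benefit for late genes is unproven. In keratinocytes, therefore, first image a tagged native viral protein every ten minutes at both temperatures. Adopt 39°C if the interquartile range of onset times shrinks across replicate wells.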